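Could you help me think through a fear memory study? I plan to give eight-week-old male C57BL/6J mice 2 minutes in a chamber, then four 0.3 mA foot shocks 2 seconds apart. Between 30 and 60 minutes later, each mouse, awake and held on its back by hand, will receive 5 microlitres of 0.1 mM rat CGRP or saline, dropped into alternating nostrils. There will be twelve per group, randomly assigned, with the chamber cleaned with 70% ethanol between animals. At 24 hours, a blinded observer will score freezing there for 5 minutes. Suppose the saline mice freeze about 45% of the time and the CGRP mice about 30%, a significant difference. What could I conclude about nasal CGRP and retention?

The obvious reading is that nasal CGRP given after training weakens retention of contextual fear. Because dosing follows conditioning, the peptide cannot have changed how the mice felt the shocks or initially learned about the chamber. Your dose of 0.5 nmol, roughly 2 micrograms, arrives while the memory is consolidating, and CGRP is cleared quickly enough that a direct effect on movement a day later is unlikely.

What might undo this is the handling. Holding an awake mouse on its back is stressful, and stress hormones in the hour after training can alter consolidation. To create the difference, though, the restraint would have to differ between groups. Your saline mice get the same hold and the same nasal volume in the same time window, with random assignment, so whatever handling does to memory is already included in their 45%. That level also shows that they formed a solid memory, with room for freezing to move in either direction. For handling to be responsible in some other way, CGRP would have to work only in restrained mice, and there is little reason to think a brief hold would be decisive in animals that have all just received foot shocks.

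The straightforward reading therefore holds. You could conclude that 0.5 nmol of intranasal CGRP, given 30 to 60 minutes after conditioning, reduced 24-hour contextual freezing in young male C57BL/6J mice by about 15 percentage points, or a third of the control level. Report that difference with its confidence interval as reduced fear memory retention, consistent with an effect on consolidation.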